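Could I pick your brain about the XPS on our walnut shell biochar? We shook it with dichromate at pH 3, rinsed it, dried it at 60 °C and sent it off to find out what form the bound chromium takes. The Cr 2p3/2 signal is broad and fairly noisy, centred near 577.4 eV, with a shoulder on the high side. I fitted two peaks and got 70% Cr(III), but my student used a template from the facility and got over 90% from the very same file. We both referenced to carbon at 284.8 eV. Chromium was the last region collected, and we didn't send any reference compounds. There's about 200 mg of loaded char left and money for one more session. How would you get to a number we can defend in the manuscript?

I'd spend the last session on reference compounds and a beam damage check, and back it up with a chemical extraction. At present you can defend "predominantly Cr(III)", but neither percentage.

The disagreement most likely comes from the fitting. Cr(III) has a broad multiplet envelope whose high side overlaps Cr(VI) near 579.5 eV, so two simple peaks tend to overcount Cr(VI). If the template includes multiplets or a measured Cr(III) shape, your student is probably closer. Refit with the same background and a constrained Cr(III) hydroxide envelope, using Biesinger and colleagues' published parameters, then see whether adding one narrow Cr(VI) peak improves the residuals beyond the noise.

Both fits could still underestimate the original Cr(VI), because it is reduced under X-rays and chromium was collected last. Drying at 60 °C and storage on the char may have reduced more.

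Send about 30 mg of char, along with Cr(III) hydroxide, potassium dichromate and, ideally, your biochar loaded with Cr(III) nitrate, which gives the most relevant line shape. Ask for chromium first, as short scans saved separately, on three fresh spots, and again at the end. If the shoulder fades, use the earliest scans or extrapolate to zero exposure. Otherwise, sum them to reduce noise. A freshly loaded, unheated sample would test your drying and storage.

For the independent check, extract triplicate 30 mg portions with hydroxide and carbonate, following a scaled-down EPA 3060A, and measure Cr(VI) with diphenylcarbazide, correcting for extract colour. Spike another portion with Cr(VI), since char can reduce it during extraction, and digest the remainder for total chromium. Extraction samples the bulk while XPS sees only the outer few nanometres, so they needn't match exactly.

Report the surface Cr(III) fraction with an uncertainty covering both spots and reasonable fitting choices. If Cr(VI) can't be distinguished from noise, give Cr(III) as a lower bound.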